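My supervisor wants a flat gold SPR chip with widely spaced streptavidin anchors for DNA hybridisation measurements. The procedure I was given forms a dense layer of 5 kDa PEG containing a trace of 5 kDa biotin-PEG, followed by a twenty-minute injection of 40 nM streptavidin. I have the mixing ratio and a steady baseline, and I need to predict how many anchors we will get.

I cannot equate biotins with anchors. A dense brush buries ligands on chains of its own length, and association may fall to around 10²–10³ M⁻¹s⁻¹. By f = 1 − exp(−kCt), my injection would then fill a few percent at best, however much solution flows past.

I will shorten the background to 3 kDa so that the biotin protrudes. Since those constants come from curved particles, I cannot trust them for planar coverage. I will inject 40, 400 and 4,000 nM on separate channels and check where biotinylated DNA capture levels off.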